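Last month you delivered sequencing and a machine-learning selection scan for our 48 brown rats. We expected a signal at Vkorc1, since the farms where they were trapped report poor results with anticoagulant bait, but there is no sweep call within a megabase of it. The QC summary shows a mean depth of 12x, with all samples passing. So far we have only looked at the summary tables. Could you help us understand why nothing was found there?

The likeliest explanation is that resistance is present but hasn't left the pattern the scan recognises. Such scans mainly detect variants that recently rose to near fixation. Vkorc1 resistance often stays at intermediate frequency, partly because some variants raise vitamin K requirements, and different farms may carry different variants.

You can check this with your existing data, as 12x is generally adequate. Extract the gene's three exons from the variant file and list the amino acid changes by rat and farm, especially at codons 120, 128 and 139. Inspect the reads there in IGV too, since good average depth can hide a local gap, and confirm that those windows were actually scored. Sanger sequencing will cheaply settle doubtful genotypes.

If known resistance variants are common, they support the farms' reports regardless of the scan. For evidence of selection, look at the raw window probabilities and compare haplotype lengths around resistant and susceptible alleles, after removing close relatives. Look for windows labelled linked, since a classifier trained only on completed sweeps can mistake a partial sweep for the flank of one. Not all do, so have ours tested on simulated partial sweeps and, if it misses them, retrained with partial classes and their linked counterparts. The particular variant also guides control, since L120Q and Y139C, for example, can compromise bromadiolone and difenacoum.

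If the gene is well covered and has no such variants, the negative result is probably right. I'd then check bait uptake, competing food and reinvasion before arranging blood clotting response tests for resistance by another mechanism.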